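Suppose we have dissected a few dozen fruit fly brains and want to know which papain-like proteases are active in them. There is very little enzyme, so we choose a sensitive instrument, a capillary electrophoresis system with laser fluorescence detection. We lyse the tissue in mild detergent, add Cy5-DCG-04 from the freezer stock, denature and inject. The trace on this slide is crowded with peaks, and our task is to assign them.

Before assigning anything, consider what went into the tube. That probe is an ethyl ester, which can tag many unrelated proteins in extracts, and a sensitive detector faithfully reports them all. So give the probe one hour in 10 mM NaOH with 10% DMSO, then dilute it to 1 µM in buffered lysate. You have made the free acid, whose carboxylate probably helps position it in the active site. Support for this is only qualitative, so compare both forms yourselves. Trust only peaks that disappear when you pretreat with E-64.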